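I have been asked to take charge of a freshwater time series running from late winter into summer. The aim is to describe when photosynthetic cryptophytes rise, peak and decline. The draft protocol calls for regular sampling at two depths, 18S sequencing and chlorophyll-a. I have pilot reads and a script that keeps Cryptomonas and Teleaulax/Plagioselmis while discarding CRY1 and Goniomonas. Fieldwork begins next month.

These data arise by amplifying a gene from everything on a filter and naming each sequence after its known relatives. Nothing in that process records whether the cell had a chloroplast. Aplastidic cryptophytes apparently fall among the genera my script keeps, and outside the bloom they can far outnumber the phototrophs. I could report an algal peak that never happened. The curve must therefore come from cells scored for plastids, which changes the fieldwork.

1. With every DNA sample, I will preserve one aliquot in Lugol's solution. I will fix another with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours and freeze it.
2. In settling chambers, I will count and measure chloroplast-bearing cryptophytes. Biovolume is concentration times mean cell volume, summed over taxa.
3. On the filters, I will run CARD-FISH, an amplified fluorescent hybridization, with CryptoB and separately with a CRY1 probe. After DAPI staining, I will score each positive cell for chloroplast autofluorescence. I must verify probe specificity and that known phototrophs keep their fluorescence.
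4. Dividing plastidic positives by all DAPI-stained eukaryotes, then multiplying by eukaryotes per milliliter, gives their concentration. Doing likewise for aplastidic cells and subtracting CRY1 estimates the heterotrophs that excluding CRY1 misses.
5. For each depth, plastidic counts or biovolume will be my photosynthetic curve. Aplastidic cells and reads get their own lines.
6. I will compare peak dates and heights with chlorophyll-a, or preferably cryptophyte pigments. An unmatched read peak suggests heterotrophs, although copy number and shifts in other taxa also matter.

I need counts throughout, because the plastidic fraction changes and no single factor will correct the reads. The evidence is narrow and rests on a broad probe, without individual sequencing of the hidden cells. If my counts show them to be rare all season, the script may suffice here.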